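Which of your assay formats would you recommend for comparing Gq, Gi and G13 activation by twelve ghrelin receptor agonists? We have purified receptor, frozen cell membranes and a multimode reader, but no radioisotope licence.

I'd use GTP turnover with your purified receptor and purified heterotrimers, read by luminescence with Promega's GTPase-Glo. It needs no isotopes, suits 384-well plates and gives the same readout for all three G proteins. You will need to make or obtain Gq, Gi and G13 heterotrimers.

Start with about 0.5 µM heterotrimer, 0.1 to 0.5 µM receptor and 5 µM GTP in HEPES at pH 7.5 with 100 mM NaCl, 5 to 10 mM MgCl2 and your detergent, if used. Run a pilot from 30 minutes to three hours at room temperature, and choose a time for each G protein at which ghrelin leaves at least half the GTP. Gq and G13 exchange nucleotide slowly and may need longer than Gi. If coupling is weak, move the receptor into nanodiscs.

Then run ten-point curves in three independent experiments, with acylated ghrelin on every plate. Include G protein alone, receptor plus G protein without ligand, and compounds without protein to catch luciferase interference. Add an inverse agonist too, because this receptor's high constitutive activity can consume much of your window. Lowering the receptor concentration helps with that.

Normalise to ghrelin within each G protein, since raw turnover isn't comparable between them. Potent agonists will be depleted at these receptor concentrations, so trust relative efficacies more than EC50 values. If an agonist fails to activate one G protein in detergent, retest it alongside ghrelin against all three in nanodiscs or bicelles before calling it selective. Detergent may suppress one response while leaving the others intact.

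If potency or formal bias factors matter most, or you can't get the heterotrimers, use BRET dissociation sensors such as TRUPATH in transfected HEK293 cells, provided your reader has suitable filters. BODIPY-GTPγS is useful for Gi kinetics but much less dependable for Gq and G13. I'd keep the frozen membranes for fluorescent ligand binding, as their nucleotide exchange signal tends to be dominated by Gi.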